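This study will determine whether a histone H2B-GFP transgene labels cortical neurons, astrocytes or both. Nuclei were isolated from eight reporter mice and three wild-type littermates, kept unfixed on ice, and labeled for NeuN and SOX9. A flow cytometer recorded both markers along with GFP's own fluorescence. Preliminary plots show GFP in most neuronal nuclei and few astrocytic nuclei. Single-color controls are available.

**Detection.** An apparently neuronal pattern needs extra scrutiny when it comes from anti-GFP staining of aldehyde-fixed tissue. There, epitopes may be masked and astrocytes missed, so heated and unheated sections should be compared. Our nuclei were never fixed, and their GFP was measured without an antibody. That source of error is absent, and we will use standard gating with no retrieval step.

**Gating.** We will compensate using the single-color controls, exclude debris and doublets, and define neuronal and astrocytic populations from their markers. Each population's GFP gate will be placed above the background of the same population in wild-type mice and held constant across reporter animals.

**Outcome.** For each mouse, we will divide GFP-positive nuclei in a population by all nuclei in that population. We will report both proportions and their mean within-animal difference with a 95% confidence interval, treating the mouse as the unit of replication.

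**Interpretation.** A consistently higher neuronal proportion will be reported as preferential labeling of cortical neurons, within the sensitivity of the cytometer.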